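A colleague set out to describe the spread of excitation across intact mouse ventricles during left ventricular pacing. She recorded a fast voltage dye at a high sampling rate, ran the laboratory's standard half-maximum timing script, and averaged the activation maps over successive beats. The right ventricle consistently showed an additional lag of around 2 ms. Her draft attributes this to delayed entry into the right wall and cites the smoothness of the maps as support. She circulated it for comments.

The conclusion is premature because the draft never examines upstroke shape. Half-maximum timing assumes one wavefront. Over the thin right wall, a rapid rise is often followed by a slower one, probably from the septum. The larger total amplitude moves the threshold crossing roughly 2 ms later, which could explain her entire finding while leaving the maps perfectly smooth.

She should return to minimally filtered signals and mark where this shape occurs. If it coincides with late activation, she should suspect artifact. Next, she should time all sites by their Savitzky–Golay derivative maximum, choosing the narrowest window that keeps the peak stable on the early, fast component. Subtracting these times from the originals will show where the criterion matters, and regional delays should then be recalculated.

About 1 ms of false lag may persist. These sizes are only loosely established and may vary with optics and wall thickness, so they cannot serve as fixed corrections. A claim of delayed entry needs unipolar electrograms timed at their steepest fall. Without those, she should give both optical estimates and withhold that claim wherever the rise has two phases.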